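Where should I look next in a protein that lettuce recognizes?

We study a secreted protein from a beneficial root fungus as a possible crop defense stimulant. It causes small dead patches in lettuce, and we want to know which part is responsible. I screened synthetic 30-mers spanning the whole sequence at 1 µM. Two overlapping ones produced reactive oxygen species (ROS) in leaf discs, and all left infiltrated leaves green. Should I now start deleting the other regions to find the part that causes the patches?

Results like these can arise when a peptide contains the recognized sequence but, in free form, supports only the burst. The same residues may cause death when attached to a carrier protein. Stability and conformation are possible reasons, though neither has been tested, and the evidence comes from a single elicitor family. Your ROS-positive region therefore remains the first candidate.

1. Define its core by trimming the shared overlap and comparing half-maximal concentrations (EC50) in the luminol assay. Give the silent 30-mers another try at 10 µM.

2. Build the reagents that can settle the question. Place an N-terminal His tag and maltose-binding protein (MBP) ahead of the core, the core plus four native residues per side, and progressively shorter pieces. Produce them in E. coli and recover them on nickel resin without removing MBP.

3. Find the full protein's EC50 for lettuce lesions using about 1 nM to 1.5 µM. Apply the fusions at a common molarity far above it, for instance 1 µM if it is a few tens of nanomolar.

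4. Infiltrate the fused core beside the exactly matching free peptide, which tests directly whether format matters for you. Include full-length fusion and identically purified MBP on each leaf. Record symptoms over days two to five in three separate experiments.

5. Rule out a piece at that dose only when its fusion keeps behaving like MBP and a longer fusion kills. Use mass spectrometry to check for insert loss, which a gel can miss.

6. Run an alanine scan with fusions for patches and peptides for ROS. If largely the same residues matter, one epitope is likely. Confirm that inactivating substitutions silence both responses in the whole protein.

Attach the assay, format and concentration to any minimum you report. A lethal fusion does not establish that the segment acts alone.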